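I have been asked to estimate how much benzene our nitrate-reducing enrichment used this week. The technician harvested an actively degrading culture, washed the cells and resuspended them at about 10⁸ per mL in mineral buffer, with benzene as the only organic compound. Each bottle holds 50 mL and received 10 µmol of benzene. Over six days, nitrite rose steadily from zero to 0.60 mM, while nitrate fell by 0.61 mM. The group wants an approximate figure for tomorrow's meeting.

I want to convert nitrite into benzene, so I first need to know whether benzene supplied the electrons. That assumption can fail when a mixed enrichment is heavily diluted into medium containing vitamins. Other community members can then grow, apparently on the additives, and make several tenths of a millimolar nitrite before the degraders start.

These bottles contain washed, dense, active cells, and benzene is the only organic compound in the buffer. There are no additives to use first, and the degraders do not have to grow back. The ordinary conversion is appropriate, so I will use it.

First, I compare the two ions. Nitrite formed is almost equal to nitrate lost, so very little nitrite has been reduced further. I can count two electrons for each nitrite.

Second, I convert concentration to amount. A rise of 0.60 mM in 50 mL is 30 µmol of nitrite. Working per bottle also saves me from having to divide the benzene between liquid and headspace.

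Third, I apply the yield. Complete oxidation of one benzene releases 30 electrons, enough to form 15 nitrite. Dividing 30 µmol by 15 gives 2 µmol of benzene. If some of the carbon goes into biomass, the yield is nearer 10, which gives 3 µmol.

Fourth, I compare that with the dose. Out of 10 µmol, the cells have used about 20–30%, leaving 7–8 µmol. The average rate over six days is roughly 0.3–0.5 µmol per bottle per day.

Tomorrow I will report 2–3 µmol consumed per bottle. I will explain that the figure is calculated from nitrite and that the range reflects how much benzene may have become cell material. That is precise enough for what the group asked.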